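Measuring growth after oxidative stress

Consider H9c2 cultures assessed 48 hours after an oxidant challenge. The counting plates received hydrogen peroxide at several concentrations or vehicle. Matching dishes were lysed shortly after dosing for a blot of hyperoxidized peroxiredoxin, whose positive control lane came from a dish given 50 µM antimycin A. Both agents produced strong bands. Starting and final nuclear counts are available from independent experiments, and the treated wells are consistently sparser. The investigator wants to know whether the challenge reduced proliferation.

The usual approach is to compare treated cultures with vehicle over several repeats and attribute the difference to the treatment. Its weakness is that repeats sharing a reagent also share that reagent's peculiarities. This matters when high-dose antimycin is used to argue that complex III inhibition arrests H9c2 cells. Antimycin is a fermentation product, and one lot may halt growth while others give a similar oxidation band with little effect on division. Such a claim needs agreement among about three lots at doses shown to block respiration.

In this example, antimycin supplied only a control lane. The counted cells never encountered it, and the conclusion does not concern complex III. Additional lots would add nothing to the growth result, so the standard procedure applies.

1. Confirm that the wells were seeded equally and received the same medium volume and serum batch. Cells consume peroxide, so their density affects the exposure.
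2. Check that the peroxide was freshly diluted and that vehicle wells were still below confluence at harvest. Crowded controls make a growth deficit look smaller.
3. Average the technical replicates within each experiment, and calculate net doublings for each concentration as log2(final count/initial count).
4. Subtract the doublings of the matching vehicle control. A difference of −1 means that the treated population expanded half as much.
5. Measure EdU incorporation and Annexin V/7-AAD staining in matching cultures, collecting floating cells for the death assay. Counts alone cannot separate slower division from cell loss.
6. Plot the mean difference and its confidence interval against concentration, treating each independent experiment as one replicate.

Fewer doublings with reduced EdU labeling and little death support the conclusion that peroxide suppressed proliferation. If death also rises, report both effects. The antimycin lane has served its purpose by showing that the blot detects hyperoxidized peroxiredoxin.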